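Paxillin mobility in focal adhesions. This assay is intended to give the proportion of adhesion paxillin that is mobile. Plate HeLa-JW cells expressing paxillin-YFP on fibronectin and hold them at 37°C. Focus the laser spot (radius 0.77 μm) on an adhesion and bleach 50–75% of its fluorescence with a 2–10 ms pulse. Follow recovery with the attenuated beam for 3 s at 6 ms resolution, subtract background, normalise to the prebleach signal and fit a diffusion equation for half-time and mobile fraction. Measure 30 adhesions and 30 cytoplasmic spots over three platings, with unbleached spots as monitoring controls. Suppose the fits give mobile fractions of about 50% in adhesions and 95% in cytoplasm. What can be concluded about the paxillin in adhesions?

I start from what this kind of fit was built for: lipids and proteins diffusing in membranes, where molecules either cross the spot promptly or stay put throughout. Its mobile fraction is meaningful only if everything able to move has recovered enough within the record to define a plateau. Cytoplasmic paxillin meets that condition. With a diffusion coefficient of a few μm²/s or more, it refills a 0.77 μm spot in tens of milliseconds, so 3 s is ample.

Does adhesion paxillin behave that way? Much of it is bound to partners and can be replaced only after it lets go, which typically takes seconds to tens of seconds. With an illustrative exchange half-time of 15 s, only about 13% of that pool would recover in 3 s. The fit would see a quick rise followed by a nearly flat stretch, and would label most of the exchanging protein immobile. That error could account for essentially all of the missing 50%.

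I also wonder what the fast half represents. The spot includes cytoplasm above the adhesion, so some of that recovery comes from paxillin that was never bound. The 95% cytoplasmic recovery and the unbleached controls can argue against depletion and fading, but neither tests whether adhesion recovery has finished.

I can therefore conclude that about half the fluorescence at an adhesion is replaced rapidly, while the rest is retained on a timescale longer than about 3 s. I cannot conclude that half of adhesion paxillin is immobile, and I expect most of that remainder to exchange. To get the mobile proportion, I would record for at least 60–120 s, extending until a plateau appears, with sparser illumination at later times. I would then fit diffusion plus binding exchange and estimate the overlying cytoplasmic contribution from neighbouring spots.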